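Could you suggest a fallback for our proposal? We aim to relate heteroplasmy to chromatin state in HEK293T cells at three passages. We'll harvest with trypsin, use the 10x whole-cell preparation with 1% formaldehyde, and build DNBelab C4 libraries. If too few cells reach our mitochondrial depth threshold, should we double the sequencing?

Before buying reads, notice that your cell preparation and your library chemistry come from different systems. When preservation leaves a template poorly suited to the enzymes that follow, molecules drop out before sequencing, and extra reads can't restore those that never entered the library.

Formaldehyde and C4 appear to be such a mismatch, perhaps because crosslinked protein hinders amplification after encapsulation. Expect only around a fifth of fragments to be mitochondrial. Your threshold would then discard many cells and favour those richest in mtDNA.

Switch fixative first, and preferably make that the primary plan. Cold methanol lifts the share to about two thirds on C4 and also raises transcription start site enrichment. The evidence is narrow, but lighter formaldehyde fixation remains untested. Suspend washed cells in 1 mL of precooled absolute methanol, keep them on ice for 10 minutes, and wash with cold PBS before permeabilizing. Decide on sequencing depth after piloting that preparation.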